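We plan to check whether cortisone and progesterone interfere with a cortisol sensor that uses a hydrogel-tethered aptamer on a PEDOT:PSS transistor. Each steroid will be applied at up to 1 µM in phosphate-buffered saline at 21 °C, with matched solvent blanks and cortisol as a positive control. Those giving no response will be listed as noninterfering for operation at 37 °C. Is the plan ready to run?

The plan clears compounds because a signal is missing, although that signal takes more than binding to produce. A test with an additional step can undercount activity, including unwanted activity, when that step fails. Young brain organoids offer an example: their medium can lack a hormone that they are equipped to make, possibly because it is degraded or never exported.

These steroids are neutral, so the additional step is probably a reshaping of the charged DNA layer. A steroid could occupy the aptamer without reshaping it at 21 °C and be wrongly cleared. That is a suspicion for these two compounds, but for cortisol itself, temperature can silence or invert the response while binding remains.

The plan therefore needs revising. Titrate cortisol and both other steroids at several temperatures, such as 21, 25, 30 and 37 °C, allowing about 15 minutes per concentration and using triplicates and a nonbinding strand. Count changes in either direction. Establish the sign and calibration for cortisol at 37 °C, repeat that curve with each steroid present, and list a steroid as noninterfering only if the curve at this temperature is unchanged.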